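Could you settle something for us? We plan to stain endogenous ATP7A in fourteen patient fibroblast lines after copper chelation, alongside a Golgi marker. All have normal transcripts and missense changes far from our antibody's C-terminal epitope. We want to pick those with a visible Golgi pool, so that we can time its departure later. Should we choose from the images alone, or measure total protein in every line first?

Most people would ask whether the substitutions spoil antibody binding, but their distance from the epitope makes that unlikely.

More interesting is that your signal needs the protein to be both present and gathered in one place. A test with two requirements misleads when failure of the second is read as failure of the first. Dispersed ATP7A can stain like a null, so some of your dark lines may hold normal amounts. However, you are selecting for the gathering itself. Whether a dark line has scattered its protein or destroyed it, it offers no Golgi pool to follow.

Choose from the images. Include your usual healthy and ATP7A-deleted controls, and keep lines whose signal clearly overlaps the Golgi marker. A Western blot would distinguish dispersal from loss, but would not change your shortlist. Record the rest as having no visible Golgi pool, and start the time courses.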